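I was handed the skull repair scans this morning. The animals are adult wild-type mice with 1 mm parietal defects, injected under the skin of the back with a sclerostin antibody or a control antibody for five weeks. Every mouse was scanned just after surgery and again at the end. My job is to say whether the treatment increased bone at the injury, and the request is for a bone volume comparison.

Could the total hide anything important? It could if the intervention missed a major source of repair, as when a Cre driver spares the dural surface. Then I would trace each surface separately in sections. But this antibody circulates, so the outer, edge and dural tissues are all exposed. Standard microCT will do. I'll blind the files, apply one threshold and one region covering the hole and its margin, and calculate each mouse's gain in bone volume. Then I'll compare the groups and report the difference with a confidence interval.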